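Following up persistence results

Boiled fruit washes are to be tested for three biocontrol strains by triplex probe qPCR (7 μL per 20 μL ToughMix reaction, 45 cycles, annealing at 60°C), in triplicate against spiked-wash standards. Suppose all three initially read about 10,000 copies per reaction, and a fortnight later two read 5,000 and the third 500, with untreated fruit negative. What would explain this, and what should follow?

Probe qPCR estimates each target from the cycle at which its fluorescence crosses a threshold, while amplification is still close to exponential. In a triplex, each strain has its own primers and probe, but all share polymerase and nucleotides. An abundant target can therefore suppress a scarce one if it exhausts the reaction first.

That usually takes an imbalance of roughly a hundredfold or more. Here the difference is tenfold, or about 3.3 cycles, so the third target should cross threshold before the others have seriously depleted the mix. At 500 copies, it is also well above the range where sampling noise or minor primer interactions tend to matter. The standards share the same primer mixture and wash background, which accounts for consistent effects on efficiency. Multiplexing is therefore not a credible explanation for a tenfold gap, and the negative untreated fruit argues against signal from resident organisms.

The third strain has persisted less well. Its DNA has fallen to about 5% of the starting level, compared with 50% for the other two, as would follow from poorer survival, growth or attachment on the fruit. Report a twentyfold decline against twofold declines, as measured by target copies. If the third strain needs to remain near its applied level, sample at intermediate times to choose a shorter reapplication interval, or improve its formulation.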